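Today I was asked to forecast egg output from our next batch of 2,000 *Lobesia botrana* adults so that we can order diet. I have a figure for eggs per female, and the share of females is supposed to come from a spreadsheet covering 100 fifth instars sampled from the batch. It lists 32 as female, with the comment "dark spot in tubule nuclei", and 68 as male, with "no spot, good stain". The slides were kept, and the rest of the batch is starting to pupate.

My whole forecast scales with that 32%, and I can only treat it as the sample's minimum. The spot is the W chromatin body, which these females show well as third instars but may barely show at all in their highly polyploid fifth-instar nuclei. "Good stain" does not make the 68 male. If half the batch is really female, I would be ordering for 640 mothers when we have 1,000.

The simplest fix is to sex a random sample of pupae, covering early and late ones. Then I will multiply 2,000 by that female fraction and by eggs per female. Meanwhile, I am changing the 68 to undetermined, which leaves the sample anywhere from 32% to 100% female.

Could I rescue the spreadsheet? I would need the same person to read coded slides from fifth instars sexed by their gonads. If no males scored positive and a fraction s of females did, my estimate would be 32/(100 × s). There is no established s to look up, so pupae are quicker. Next time I will ask for gonads to be recorded at dissection.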